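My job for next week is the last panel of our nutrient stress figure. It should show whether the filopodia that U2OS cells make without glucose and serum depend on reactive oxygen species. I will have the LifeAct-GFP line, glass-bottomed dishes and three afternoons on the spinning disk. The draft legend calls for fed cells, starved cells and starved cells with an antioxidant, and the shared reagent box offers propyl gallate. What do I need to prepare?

I should use catalase as the inhibitor, and pair it with hydrogen peroxide on fed cells. Propyl gallate would be convenient, but at 20 µM it pushes filopodia number in starved U2OS cells above the level from starvation alone. I would be looking for a shorter bar, see a taller one, and write that ROS are unnecessary for a response that actually depends on H₂O₂.

Perhaps the compound acts like superoxide dismutase and supplies extra peroxide, though that isn't settled. My panel doesn't need the answer, because removing and adding H₂O₂ tests the dependence either way.

So I need six dishes each afternoon. The central two are starved cells and starved cells with 60 µg/mL catalase. The third is starved with an equal amount of heat-inactivated catalase, which tells me whether simply adding protein matters. The fourth gets starvation medium with glucose put back, since I am removing both glucose and serum and want to separate them. The fifth stays fed, and the sixth stays fed with 0.2 mM H₂O₂.

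Beforehand, I'll make glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA. On the day, I'll rinse the first four dishes twice with PBS and add their media. Every dish gets two hours, so I'll stagger the starts to allow for time at the microscope.

From the LifeAct images I'll take filopodia per cell and filopodium length, and plot them apart. One can change without the other, as with propyl gallate, which adds filopodia without lengthening them.

I expect active catalase to cut formation strongly, and peroxide to bring out filopodia in the fed cells. I'll rewrite the legend around starvation with and without catalase, and seed six dishes for the first session.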